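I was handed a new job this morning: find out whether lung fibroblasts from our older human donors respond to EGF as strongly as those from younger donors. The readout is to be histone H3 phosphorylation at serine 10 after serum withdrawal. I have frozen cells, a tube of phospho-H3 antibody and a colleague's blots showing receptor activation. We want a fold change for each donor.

Any band I get will come from only those tails my antibody can bind. Many S10ph antibodies lose their grip when lysine 9 is dimethylated, and in starved fibroblasts that is where the detectable EGF increase lands. With this tube alone, I might call every donor unresponsive, even with perfect positive and phosphatase controls.

So my first move is to order an H3K9me2S10ph antibody as the main readout. Could I just watch H3K9me2 fall? No, that pool is a few hundred times bigger and would barely shift.

Second, I'll try both phospho antibodies on nitrocellulose dotted with 0.5 and 1 µg of unmodified, K9me2, S10ph and K9me2S10ph peptides, plus phosphorylated K9me3 and acetylated ones if I can get them. The new antibody must light up its own peptide and nothing else.

Third, I'll starve for about 24 hours and compare cell cycle profiles. Mitotic cells carry plenty of the dual mark, so uneven arrest could masquerade as an age effect.

Fourth, I'll give vehicle or 750 pM EGF for 30 minutes. The signal fades afterward, so harvests must be punctual. Pilot scatter will decide my replicate count.

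Fifth, I'll run dual-mark, conventional S10ph and total H3 blots side by side on acid extracts, blocked in BSA, with a dilution series to find each linear range.

Sixth, I'll divide each band by total H3, then by that donor's average normalized vehicle value. Each mark gets its own graph, since intensities aren't comparable across antibodies.

Finally, I expect SB747651A (5 µM, two hours beforehand) or MSK2 knockdown to stop the increase, and MSK1 knockdown to spare it. Anything ambiguous goes to mass spectrometry.

The direct evidence is narrow and other labs don't all agree, so I'll check which form rises in our cells before comparing ages. These blots won't tell me about individual promoters.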